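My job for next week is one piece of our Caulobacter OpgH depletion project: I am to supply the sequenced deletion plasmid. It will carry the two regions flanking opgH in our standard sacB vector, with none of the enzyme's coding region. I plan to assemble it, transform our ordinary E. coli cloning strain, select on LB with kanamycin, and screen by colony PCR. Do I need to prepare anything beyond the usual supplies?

I should use LB with kanamycin and clone this as I would any other plasmid. The gene name gives me a moment's pause, because Caulobacter strains with engineered OpgH expression can fail to be recovered in the complex medium PYE yet be obtainable in minimal M2G. Their healthy growth in PYE once finished gives no warning of that.

What am I actually selecting, though? My colonies will be E. coli carrying two pieces of Caulobacter flanking DNA. The plasmid encodes no OpgH, and I am not placing any of the host's envelope genes under new control. No cell in my part of the project has engineered OpgH expression, so a second medium has nothing to rescue.

The choice will matter to whoever uses this plasmid in Caulobacter, and my handover note will tell them to start in M2G at 30°C with the complementing copy induced. For my own part, I'll pour the usual plates, screen a handful of colonies, sequence the insert and freeze a correct clone.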